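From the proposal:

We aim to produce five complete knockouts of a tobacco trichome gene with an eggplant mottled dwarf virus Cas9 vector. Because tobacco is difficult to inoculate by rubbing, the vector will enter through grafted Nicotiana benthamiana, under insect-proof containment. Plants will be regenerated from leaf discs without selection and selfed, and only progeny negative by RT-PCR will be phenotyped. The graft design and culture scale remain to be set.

Reviewer's comment: Residual vector could confound the phenotype, but the progeny screen covers that.

The two open details are both likely to be filled in by assumption: that cargo does best travelling towards a sink, and that recovered individuals mirror their source tissue. The first ignores how far a replicating agent spreads after it arrives. The second ignores whether carrying it makes a cell less likely to regrow.

Here those assumptions would put tobacco on top and set the culture size from leaf sequencing. The authors would start with needlessly low editing, overestimate its yield, and could finish without their knockouts.

Please specify tobacco as the rootstock. On the limited evidence available, it receives about three times as much editing there, probably because infection is more extensive. Use plants six to eight weeks old, retain several tobacco leaves with their buds, and heal the N. benthamiana scion for seven days before inoculating two of its leaves. About five weeks later, sequence both homeologs in young, symptomatic rootstock leaves and culture the most edited.

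Please also budget for an edited fraction of regenerants near half the leaf frequency, a shortfall apparently due to poor regeneration of infected cells. Complete knockouts are scarcer still, at roughly one in seven to one in four regenerants from well-edited leaves. At the lower rate, five require about 36 plants on average, so the proposal should provide for 55 to 60.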